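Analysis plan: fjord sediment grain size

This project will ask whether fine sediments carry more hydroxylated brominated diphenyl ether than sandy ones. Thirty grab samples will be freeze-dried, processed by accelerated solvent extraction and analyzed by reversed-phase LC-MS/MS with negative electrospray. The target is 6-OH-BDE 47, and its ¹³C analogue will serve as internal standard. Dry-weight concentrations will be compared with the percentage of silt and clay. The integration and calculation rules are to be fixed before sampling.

Use ordinary isotope dilution, integrating the single expected peak in the native and labeled channels. A different rule applies to 6'-OH-BDE 100, which, on the evidence of one laboratory's sediment workflow, gives a second, slightly earlier peak in both channels and is quantified by summing each pair. The target here is 6-OH-BDE 47, for which the ordinary calculation works well.

The work will proceed as follows.

1. Homogenize each sample, set aside a portion for grain size, and freeze-dry the remainder. Record the dry mass taken for extraction.
2. Add a fixed, known amount of labeled 6-OH-BDE 47 to each portion before extraction. Include the laboratory's usual procedural blank and spiked control in each batch.
3. Prepare calibration standards spanning the expected range, each containing the same amount of label as the samples.
4. Acquire quantification and confirmation transitions. Identify the native compound by its coelution with the label and by agreement of its transition ratio with the standards.
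5. Integrate the expected peak in each channel, and calculate R = native area/labeled area.
6. Fit the standards to R = a × (native amount/label amount) + b, where a is the slope and b is the intercept.
7. Calculate each concentration as C = [(R − b)/a] × L/m, where L is the label added in ng and m is the dry mass in g.
8. Tabulate the concentrations with the routine batch quality control results and the quantification limit.

The thirty single-peak concentrations, in ng/g dry weight, will then be plotted against the percentage of silt and clay, and the association assessed by Spearman rank correlation.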